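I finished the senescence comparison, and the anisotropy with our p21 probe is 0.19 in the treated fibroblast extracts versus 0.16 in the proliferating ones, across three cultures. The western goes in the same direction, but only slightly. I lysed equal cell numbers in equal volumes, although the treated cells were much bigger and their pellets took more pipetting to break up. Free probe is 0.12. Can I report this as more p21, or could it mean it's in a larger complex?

I wouldn't report either yet. Bigger cells give more protein per volume, so your treated extracts were probably more concentrated. That can mean more p21 per well without any enrichment, plus more nonspecific binding. The stubborn pellets also suggest released DNA. Both DNA and RNA can stay in a clear supernatant and may bind the probe or thicken the sample, mimicking binding, especially with a long-lifetime dye. If your western was loaded by equal protein, that alone could explain its smaller change.

Treat both sets of extracts with Benzonase and 2 mM magnesium, spin hard, and match total protein by BCA. Keep an aliquot incubated without enzyme to see how much nucleic acids contribute, and check by western that p21 survives the incubation. Then read each with and without a 100-fold excess of unlabeled probe. Only the competable signal reflects specific binding, and a gap that survives competition is a matrix effect. A p21-depleted extract is a good alternative blank.

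A larger complex is possible, since p21 associates with cyclin-CDKs and PCNA, but one reading can't separate more bound probe from slower tumbling. Titrate extract against fixed probe. The same plateau reached with less extract means more accessible p21, whereas a higher competable plateau suggests a larger or more rigid complex, which size exclusion could confirm. With a dye lifetime around 4 ns, you will have little sensitivity to size once complexes are large.

If the specific difference holds, report it both per cell and per milligram of protein. For now, you can say that anisotropy was higher in extracts matched by cell number.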